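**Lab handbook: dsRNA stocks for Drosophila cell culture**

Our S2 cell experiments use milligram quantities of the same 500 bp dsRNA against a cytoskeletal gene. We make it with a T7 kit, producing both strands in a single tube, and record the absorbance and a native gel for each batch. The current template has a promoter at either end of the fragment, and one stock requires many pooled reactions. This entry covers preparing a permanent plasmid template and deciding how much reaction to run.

The promoter arrangement matters most. Promoters facing inward across one fragment lose yield in vitro, probably because their polymerases interfere. Pointing them outward, each into its own copy, typically gives about three to seven times more.

1. **Design the centre.** Place a leftward T7 promoter, a spacer of about 225 bp, and a rightward T7 promoter in that order, so the polymerases move apart. A longer spacer offers no reliable gain.
2. **Put a target copy on each side.** Keep sense on the top strand in both. The left copy then yields antisense and the right yields sense. Inverting either would give the same strand twice.
3. **Add three terminators at each outer end.** Use T7, rrnB T1 and T7, oriented to stop outgoing transcription. With trimming, these give fewer apparent multimers than run-off ends.
4. **Verify both copies after cloning.** Repeats can hinder synthesis, so assemble the halves separately if necessary.
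5. **Linearize in the backbone.** This keeps the terminators attached.
6. **Run a pilot.** Incubate 250 fmol of template per 20 µL for two hours at 37°C.
7. **Treat with DNase and RNase T1, then purify.** The terminators leave uneven single-stranded tails, and their purity benefit depends on removing these.
8. **Measure the purified product.** Micrograms equal A260 × 46.5 × dilution factor × volume in mL. An earlier reading would include unpaired RNA.
9. **Estimate the full-length fraction on a native gel.** Slower bands suggest multimers, and faster ones suggest shorter duplexes.
10. **Set the batch size.** Divide the required mass by the pilot's full-length yield per millilitre of reaction.

The evidence covers few targets and conditions, and longer incubations might narrow the gap, so run the old template beside the first pilot. Do not carry this choice over to production in E. coli, where inward promoters tend to do better at this length.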